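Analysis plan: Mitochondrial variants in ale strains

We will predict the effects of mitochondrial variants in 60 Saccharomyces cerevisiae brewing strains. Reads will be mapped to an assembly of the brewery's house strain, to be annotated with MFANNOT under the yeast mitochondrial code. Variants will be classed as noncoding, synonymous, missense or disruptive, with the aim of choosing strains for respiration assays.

A hasty analysis could label leader variants as coding, or overlook true coding changes, because MFANNOT under table 3 can place gene starts at the wrong position on AUA codons.

We will therefore annotate the house strain and the curated S. cerevisiae reference under tables 3 and 4. For every core gene, we will list the uncorrected start codon and its distance, in either direction, from the start of curated homologs. Where table 4 substitutes the conserved AUG for an AUA, its start and end positions will be our first choice. Lingering truncations and long extensions will be repaired manually.

Translation and effect prediction will use table 3. Table 4 would assign leucine to CUN and isoleucine to AUA, where these strains use threonine and methionine.

If the pattern appears, the report can safely say that table 4 restored conserved starts and that table 3 most likely admitted AUA through its methionine assignment. Claiming to have shown that these mitochondria never initiate at AUA would go too far.

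We will classify variants only after the gene boundaries pass this review.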